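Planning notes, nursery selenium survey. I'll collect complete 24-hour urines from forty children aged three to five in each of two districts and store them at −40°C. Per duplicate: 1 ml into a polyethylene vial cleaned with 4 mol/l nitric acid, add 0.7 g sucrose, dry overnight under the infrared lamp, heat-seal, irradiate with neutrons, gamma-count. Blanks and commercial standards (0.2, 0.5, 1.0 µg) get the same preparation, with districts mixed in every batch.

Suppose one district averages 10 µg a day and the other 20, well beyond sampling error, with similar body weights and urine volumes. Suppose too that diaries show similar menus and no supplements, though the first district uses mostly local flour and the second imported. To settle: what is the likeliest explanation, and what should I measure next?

Identical preparation cancels an error only when samples and standards respond alike. Commercial standards usually contain inorganic selenium, whereas urine contains selenosugars and other metabolites, so drying losses could differ. The main urinary forms are involatile, however, and substantial loss is unlikely without charring. A shared proportional loss would also preserve the district ratio. Creating this gap would require one district's urine to lose half its selenium while the other's lost none under the same lamp, which is implausible.

Urine also differs from the standards in its salt content, which raises the gamma background. At roughly half a litre a day, the aliquots would contain only 0.02 and 0.04 µg, well below the lowest standard. Individual readings may therefore be noisy or near the detection limit, and low-level spiked urine would be a useful check on absolute values. Nevertheless, activation is linear with mass, and similar menus, similar volumes and mixed batches leave little reason for a district-specific bias.

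The likeliest explanation is a real difference in selenium intake, with the imported flour supplying more. Wheat selenium varies more than tenfold with the soil it grew in, so similar menus can deliver very different amounts. If roughly half to two-thirds of intake appears in urine, the intake gap is about 15 to 20 µg daily. At roughly 100 g of flour a day, that needs a quite plausible difference of 0.15 to 0.2 µg/g. The next measurement should be selenium in both districts' flour and bread, multiplied by the amounts eaten, followed by milk and other staples if flour falls short.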